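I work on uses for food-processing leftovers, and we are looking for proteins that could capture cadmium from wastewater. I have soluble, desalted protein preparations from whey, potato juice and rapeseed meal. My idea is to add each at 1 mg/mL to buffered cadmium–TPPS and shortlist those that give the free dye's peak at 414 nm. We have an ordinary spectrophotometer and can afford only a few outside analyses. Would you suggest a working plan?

Put 0.1% SDS in the assay before you reject anything. Your proteins may bind the dye they liberate and shift it to longer wavelengths, making a useful material look inactive. SDS suppresses this, whereas your high protein concentration would probably aggravate it.

1. For each preparation, compare metal-free TPPS alone and with protein, both with and without SDS. Begin at 0.1% and settle on the lowest level that keeps the maximum at 414 nm. The recipe has had little testing, so do this for all three.
2. Mix 50 mM HEPES–NaOH (pH 8.0), 2 µM TPPS and 6 µM cadmium sulfate. Add the detergent when the 432 nm band has appeared.
3. Add protein to about 0.05 mg/mL and record 400–450 nm. Binding raises 414 nm and lowers 432 nm relative to a protein-free blank.
4. Use 0.1 mg/mL lysozyme as a negative control. Spike a duplicate of each sample with EDTA to prove that released dye is visible.

Treat the outcome as qualitative, since weak, slow or SDS-sensitive binders can be overlooked. Spend your outside budget on dye-free, detergent-free calorimetry of the hits and any commercially important negative.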